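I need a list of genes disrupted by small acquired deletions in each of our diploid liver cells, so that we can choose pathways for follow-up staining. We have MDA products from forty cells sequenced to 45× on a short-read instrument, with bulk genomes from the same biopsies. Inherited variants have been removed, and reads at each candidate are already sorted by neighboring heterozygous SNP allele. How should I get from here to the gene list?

Settle the calls before annotating. Insisting on flawless haplotype agreement would hide roughly 30% of true deletions, because misaligned or misclipped reads can appear normal. With two or more deletion reads, forgive one normal read on that haplotype, but no deletion read on the other.

Then control artifacts cell by cell. Fit candidates with c supporting reads, divided by positions with c phaseable reads, to k1 + k2·exp(−k3(c−2)), all parameters nonnegative. Annotate calls reaching the smallest cutoff where the decaying term contributes under 10% of the rate summed from there upward. Discard cells without a decaying fit.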